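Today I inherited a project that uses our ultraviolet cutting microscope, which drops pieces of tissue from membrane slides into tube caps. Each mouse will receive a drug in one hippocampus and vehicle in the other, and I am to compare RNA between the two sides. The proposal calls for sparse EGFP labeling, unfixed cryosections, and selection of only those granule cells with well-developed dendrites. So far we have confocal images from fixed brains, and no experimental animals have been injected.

The way this instrument collects tissue doesn't change what happens beforehand. My sections will still thaw and air-dry, and soluble EGFP will be lost, presumably through ruptured membranes, before I switch on the laser. The confocal images cannot warn me of that because fixation traps the protein.

The important edit to the proposal is therefore the construct. I will substitute eNpHR3.0-YFP, whose fluorophore is attached directly to a multipass membrane protein and keeps tracing dendrites in dehydrated tissue. It is a functional pump, so both hemispheres must get it, and I should consider its effect on our genes.

Retention has been described qualitatively on glass, and I can't assume equal visibility on our membrane slides. I will check an unfixed brain with about a tenth of the cells labeled, using 10–12 µm sections, five minutes in air, 30 seconds each in 75%, 95% and 100% ethanol, and one minute in xylene. I want to see separate dendrites at 40×.

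Should we drop the dendrite criterion, EGFP deserves a pilot first, with freshly embedded tissue and sections that stay frozen right up to a brisk dehydration.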